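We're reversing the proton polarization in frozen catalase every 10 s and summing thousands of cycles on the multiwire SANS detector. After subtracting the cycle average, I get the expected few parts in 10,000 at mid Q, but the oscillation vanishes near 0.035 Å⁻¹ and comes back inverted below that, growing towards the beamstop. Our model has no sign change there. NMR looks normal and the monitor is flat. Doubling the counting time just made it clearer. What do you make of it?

My best bet is a detector oscillation locked to your framing. Multiwire pixels can vary slightly over the cycle, probably through the readout, and beam leaking past the beamstop spreads that modulation along the wires into low Q. It survives subtracting the average, so 0.035 Å⁻¹ would just be where it cancels your signal. Longer counting sharpens both.

Map the oscillation's phase in bright pixels, looking for regular steps between rows, and compare rows crossing any leakage with strips avoiding it. Opposite lobes around the beamstop suggest beam or position drift instead.

Then minimize leakage and run matched solvent with identical microwave cycle, trigger, frames, geometry and beamstop, and comparable statistics. Subtract each run's cycle average, then blank from sample on a common scale. Normalize to the monitor, never a beam spot. For existing data, fit your model plus a smooth background varying with Q and time, including polarization-dependent incoherent scattering constrained by NMR. Treat disagreement between the two routes as systematic uncertainty.

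Dead time, switching pickup or spin-dependent transmission, if your beam is polarized, could also contribute. Try fitting your model plus a constant times the mean uncorrected intensity. If that removes the inversion, compare the constant with the transmission change predicted from NMR and the total rate swing times the dead time, and correct bin by bin before subtracting the average. Threefold attenuation shrinks a dead-time contribution fractionally, while pickup calls for better grounding and cable separation.

If the crossing survives all that, take it seriously and add solvent polarization to the model, because protein and solvent contributions can cancel.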